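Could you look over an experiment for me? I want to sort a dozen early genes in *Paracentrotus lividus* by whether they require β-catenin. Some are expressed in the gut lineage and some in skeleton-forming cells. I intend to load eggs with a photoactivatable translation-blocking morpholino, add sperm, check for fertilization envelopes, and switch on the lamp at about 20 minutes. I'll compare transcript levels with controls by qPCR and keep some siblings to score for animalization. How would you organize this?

Build the experiment around an additional group: eggs injected with plain morpholino before fertilization. On your present schedule, skeletogenic transcripts stay within twofold of controls, although the earlier block removes them. Most embryos still become animalized, so your sibling scores would give you no warning.

Run both treatments together with irradiated uninjected and unirradiated injected controls. Also check that illuminating before fertilization matches plain morpholino and silences a reporter bearing the target site.

Put *tbr* and *foxA* on every plate. Both should disappear in the early group. Loss of *foxA* alone says little about promptness, since release at four hours removes it too.

Collect two stages to separate activation from maintenance, using 10 and 15 hours if you culture at 18°C. Fix some embryos for in situ hybridization, because qPCR misses the sparse, patchy *tbr* pattern that follows your later release.

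Then sort the genes using the early group. Call those that disappear dependent, and call a gene independent only if its level and pattern hold while both markers are gone.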